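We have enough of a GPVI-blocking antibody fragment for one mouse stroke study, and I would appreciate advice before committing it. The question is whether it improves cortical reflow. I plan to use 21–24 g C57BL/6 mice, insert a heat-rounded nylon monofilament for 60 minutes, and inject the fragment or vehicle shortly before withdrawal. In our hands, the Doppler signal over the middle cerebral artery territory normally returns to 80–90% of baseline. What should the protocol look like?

Save the fragment until you have tried collagen-coated filaments. Your present occlusion is mainly mechanical, and its release leaves just 10–20 percentage points for treatment to recover. Collagen binds and activates platelets, with the aim of leaving thrombosis behind. It may widen that gap to around sixty points.

Start with roughly 20 mm lengths of 6-0 nylon. Complete the heat-rounding, marking, and disinfection first so that the collagen never meets heat or solvent. Buy the fibrillar form used in platelet aggregometry, since gelatin or soluble culture collagen may be a poor substitute. Dip each insertion end repeatedly into a 1 mg/ml suspension and dry it in air until it carries about 5 µg.

There is no settled number of dips or length of coating. Weigh twenty dry filaments on a microbalance before and after, looking for a gain of about 100 µg, and then standardize your technique. Check the diameters again, keep the filaments dry until use, and omit heparin.

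Next, give vehicle to pilot mice receiving either coated or bare filaments with matching tips. Report flow as 100 × signal / preocclusion baseline. It must drop under 20%. Remove the filament after 60 minutes and watch for a further hour, during which the coated group should remain underperfused. Near-total recovery calls for checking the collagen's activity and load, while too many deaths call for a lighter coat.

Use the pilot's variance to choose group sizes, then randomize to fragment or vehicle. Remove failed occlusions and perforations from the analysis, but never remove a mouse just for low reflow. At 48 hours, assess neurological scores and swelling-corrected infarct volumes.

This model has had little validation, and brain thrombi have not been demonstrated directly. Your pilot can confirm room for improvement, although it cannot promise that your fragment will work.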